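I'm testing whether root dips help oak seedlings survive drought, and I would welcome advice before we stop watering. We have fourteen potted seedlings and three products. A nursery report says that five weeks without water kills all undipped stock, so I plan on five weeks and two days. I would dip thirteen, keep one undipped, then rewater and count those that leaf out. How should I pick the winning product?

You could get a convincing winner from three useless products. The report's claim might rest on one seedling, and in your pots a good share might recover undipped, extra days notwithstanding.

Ask the nursery how many comparable seedlings died. For n deaths out of n, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is still 63% for three.

Meanwhile, assume some controls will recover. Test one product, assign seven seedlings to it and seven to a water dip by lot, and intermix the pots. Compare those groups with Fisher's exact test, report both counts, and call an unclear difference inconclusive.

Seven each will detect only an enormous effect. To size a follow-up, use 16p(1 − p)/d² + 2/d per group, where p averages the two survival rates and d is their difference. Telling 80% from 40% takes about 29 each, at 80% power and two-sided 5% significance.

Decide now how to score root dieback in both groups, because fresh leaves can hide damage.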